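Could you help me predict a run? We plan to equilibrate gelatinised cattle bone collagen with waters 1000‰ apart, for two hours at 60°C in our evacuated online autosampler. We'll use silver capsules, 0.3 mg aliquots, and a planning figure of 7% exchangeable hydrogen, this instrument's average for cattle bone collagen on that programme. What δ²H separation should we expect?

With any ready-made fraction, I first ask where it came from, because a figure from unlike conditions drags the forecast toward them. The familiar 17–25%, mostly offline and possibly swollen by re-adsorbed moisture, can predict three or four times the separation seen online, where about 6% is typical. Experience varies among laboratories, so the figure needs checking locally.

Yours already is the local figure. The error requires a mismatch between source and application, and your instrument, material, time and temperature all match. Expect about 0.07 × 1000, or 70‰, with some spread between bones. Run as planned, and calculate each sample's fraction from its pair as usual.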